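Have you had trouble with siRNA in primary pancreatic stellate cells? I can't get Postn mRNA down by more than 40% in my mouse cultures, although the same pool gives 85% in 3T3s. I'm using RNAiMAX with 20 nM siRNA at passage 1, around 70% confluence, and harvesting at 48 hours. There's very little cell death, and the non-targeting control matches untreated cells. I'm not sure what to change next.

Poor delivery is my best bet, since primary stellate cells are often harder to transfect than 3T3s. Your pool clearly works, and the lack of toxicity leaves room to push harder.

I'd switch to reverse transfection, which reaches the cells before they lay down matrix. Per well of a 24-well plate, add about 25,000 freshly trypsinised cells to complexes made in 100 µl Opti-MEM, for 500 µl total without antibiotics. Aim for 40 to 50% confluence once attached. Compare 20 and 50 nM siRNA with 1 and 2 µl RNAiMAX, include matched non-targeting controls, and change the medium the next morning.

On the same plate, run a validated siRNA against Hprt or Ppib. If that also stalls near 40%, delivery is the problem, whereas 80% or better points to something specific to Postn. This tells you more than fluorescent siRNA, which can look bright while trapped in endosomes.

The next possibility is that transcription is outpacing the knockdown, because Postn rises steeply as stellate cells activate on plastic. Harvest at 24, 48 and 72 hours. If it dips and rebounds, transfect again at 48 hours and reduce serum to 1 or 2%, provided your experiment allows it. Add any TGF-beta only after knockdown is established.

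Postn is also alternatively spliced near its 3' end, so check that the siRNAs and qPCR primers target shared exons. This is less likely with a pool, but takes minutes to exclude.

If delivery stays poor, try Lipofectamine 3000 without P3000, then nucleofection if you can spare the cells. For experiments lasting beyond a week, lentiviral shRNA with selection is the better choice.

Once the mRNA falls, confirm by measuring periostin in fresh medium collected from 72 to 96 hours. Protein already deposited in the matrix lingers and can make a good knockdown look like a failure in lysates.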